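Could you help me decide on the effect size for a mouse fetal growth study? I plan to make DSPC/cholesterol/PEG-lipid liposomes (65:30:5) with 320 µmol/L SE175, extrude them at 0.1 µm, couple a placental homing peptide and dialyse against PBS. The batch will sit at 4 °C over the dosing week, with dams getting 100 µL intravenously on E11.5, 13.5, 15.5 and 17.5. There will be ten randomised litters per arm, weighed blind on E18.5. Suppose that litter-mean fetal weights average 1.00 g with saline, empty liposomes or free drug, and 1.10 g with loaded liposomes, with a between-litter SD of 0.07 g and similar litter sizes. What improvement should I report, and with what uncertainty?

Making liposomes, dialysing them and refrigerating the batch works best for water-soluble cargo that cannot cross a bilayer, held in a membrane that stays rigid. Your membrane fits that description. DSPC melts at about 55 °C, cholesterol tightens the bilayer, and 5% PEG-lipid keeps particles apart. The peptide could add some stickiness, but aggregation would have to be extensive to redirect the later doses, and that is unlikely in one week at 4 °C. Sizing the batch on the first and last dosing days would document this.

The cargo fits less well. SE175 is a fairly lipophilic nitrate with a thioester bond, so it probably associates with the bilayer, and some could be lost during dialysis or hydrolyse in storage. Your nominal 32 nmol per injection is therefore an upper limit unless you assay the finished batch. However, near-total loss would make loaded liposomes behave like empty ones, which is not what your supposed result shows. Provided the empty liposomes carry the same peptide, partial loss affects the dose you quote and the fairness of the free-drug comparison, but leaves the measured weight difference valid.

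With litter as the unit, the standard error for two arms of ten is 0.07 × √(2/10), or 0.031 g. Multiplying by a t value of 2.10 for 18 degrees of freedom gives a margin of 0.066 g. Similar litter sizes make it unlikely that the gain comes from fewer fetuses sharing resources.

I would report an increase of 0.10 g, or 10%, with a 95% confidence interval of about 0.03 to 0.17 g (roughly 3 to 17%, unadjusted p ≈ 0.005). Name one primary comparator in advance, ideally the peptide-bearing empty liposomes, and show the others separately. For planning, this is a standardised effect of about 1.4, for which ten litters per arm gives roughly 85% power.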